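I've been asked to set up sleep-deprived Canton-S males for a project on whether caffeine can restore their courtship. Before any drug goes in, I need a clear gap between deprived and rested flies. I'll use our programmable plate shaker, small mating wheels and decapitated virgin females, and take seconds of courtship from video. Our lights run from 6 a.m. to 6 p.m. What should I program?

Shaking just through the dark would leave me almost nothing to rescue, because morning courtship survives that roughly intact. Sliding the twelve hours four hours later lowers it, but sixteen hours gives the severe deficit I need. I'll program 2 p.m. to 6 a.m. at 15 seconds per minute. To account for the quantity of shaking, a second batch will get an equal total packed into 10 p.m. to 6 a.m., at 30 seconds per minute. At 6:30 I'll film both batches together with unshaken males.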